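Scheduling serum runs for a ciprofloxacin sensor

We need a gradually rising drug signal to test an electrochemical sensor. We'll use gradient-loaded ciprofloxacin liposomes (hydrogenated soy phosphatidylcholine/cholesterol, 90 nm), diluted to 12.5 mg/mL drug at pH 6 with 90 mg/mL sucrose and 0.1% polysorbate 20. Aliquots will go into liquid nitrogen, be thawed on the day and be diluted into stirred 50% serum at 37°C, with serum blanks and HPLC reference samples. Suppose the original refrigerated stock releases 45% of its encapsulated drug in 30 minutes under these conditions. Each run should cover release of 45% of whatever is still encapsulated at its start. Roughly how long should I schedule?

Thirty minutes carries over only if the thawed liposomes are physically the same as the refrigerated ones, so I would look at what freezing does to both the membrane and its contents.

Ice can rupture or fuse vesicles, but 90 mg/mL sucrose and rapid freezing should preserve most of them. Polysorbate may let some drug escape during thawing. That portion will appear as an immediate step on your sensor, and since your target refers to what remains encapsulated, it changes the baseline without necessarily shortening the run. Could the surfactant also make the surviving membranes leakier? Somewhat, perhaps, but it is heavily diluted in serum, and hydrogenated lipid with cholesterol remains a tight bilayer at 37°C.

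The contents concern me more. Gradient loading packs ciprofloxacin inside at a very high concentration, where it can remain supersaturated in the refrigerator. Freezing can concentrate it further and nucleate crystals, which may persist inside intact vesicles after thawing. Your combination of sucrose and a little surfactant is well suited to letting that happen while the vesicles survive. Only dissolved drug crosses the membrane, so crystallization lowers the driving concentration and adds a dissolution step. I would therefore expect slower release from the thawed material, even if its size and encapsulation look nearly unchanged.

A shallow trace could equally come from serum proteins fouling the electrode, and serum blanks alone would not reveal lost sensitivity to drug. Your HPLC samples can distinguish the two, provided you promptly separate free from encapsulated drug, since total drug will stay constant.

I would schedule two hours per run, expecting to reach 45% at roughly one to one and a half hours. I am fairly sure it will take longer than 30 minutes, though much less sure by how much. On the first thawed aliquot, take HPLC samples from time zero through two hours, continuing if necessary, and use that crossing time to set the remaining runs.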